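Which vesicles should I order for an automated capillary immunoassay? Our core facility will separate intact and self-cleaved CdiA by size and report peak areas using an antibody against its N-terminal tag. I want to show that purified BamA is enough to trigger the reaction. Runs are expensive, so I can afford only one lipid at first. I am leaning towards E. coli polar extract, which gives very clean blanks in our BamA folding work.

**Best answer:** Order DMPC (14:0 PC). With extract you would probably get a clean blank and an equally empty product peak in the BamA sample.

Folding work selects lipids in which BamA can help a barrel into the membrane. CdiA apparently just binds BamA and does its own inserting, so its requirements differ. Expect cleavage in saturated C10 to C14 PC, increasing with chain length. Do not count on longer or unsaturated PC, or on short-chain PE or PG. DMPC's thickness resembles that of the outer membrane, although that explanation is unproven.

Prepare vesicles at about 600 lipids per BamA, plus a protein-free batch. Incubate 1 µM CdiA, freshly diluted from urea, with about 2.5 µM BamA for four hours, holding 25 °C steadily. Divide the cleaved peak area by the sum of the cleaved and intact areas.

The blank will show some product, around 10%, but BamA should raise that six- or sevenfold. Spend spare capillaries on receptor-binding and cleavage-site mutants. This guidance comes from a single construct, so check yours on an ordinary blot before booking.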